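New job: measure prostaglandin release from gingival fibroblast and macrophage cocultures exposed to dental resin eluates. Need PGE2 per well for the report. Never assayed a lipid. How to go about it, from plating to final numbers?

For absolute PGE2 per well, I'd use LC-MS/MS at a core facility, with PGE2-d4 added before extraction and PGD2 resolved. It also covers several prostaglandins. A commercial competitive PGE2 ELISA usually needs no lipid extraction and suits relative comparisons, but can read high with activated macrophages, probably by detecting related prostanoids. This doesn't hold everywhere, and good spike recovery won't exclude it, so check paired aliquots by both methods before trusting ELISA amounts.

- Plate about 50,000 fibroblasts and 50,000 macrophages per well in 24-well plates and let them settle overnight. If using THP-1 cells, differentiate and rest them first.
- Prepare eluates following ISO 10993-12 and add 0.5 mL of each dilution for 24 hours, keeping serum constant. Use triplicate wells in three independent experiments.
- Include untreated cocultures, each cell type alone, cell-free eluate, and 100 ng/mL LPS as a positive control.
- Collect the medium on ice, spin for 5 minutes at 500 g, and snap-freeze aliquots for storage at minus 80 °C. Measure viability in the same wells, since resin toxicity can lower PGE2.
- For ELISA, pilot a few samples undiluted, at 1:10 and at 1:100. Spike PGE2 into eluate too, and if recovery falls outside 80 to 120%, dilute further or use C18 cleanup.
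- Assay in duplicate with standards in matching medium. Fit a four-parameter logistic curve and use readings between 20 and 80% of maximum binding. More colour means less PGE2.

Multiply by the dilution factor, subtract the cell-free background, and multiply by the well volume. For example, 200 pg/mL at 1:10 in 0.5 mL gives 1,000 pg per well, assuming negligible background. Report viability alongside. Label unchecked ELISA values as immunoreactive prostaglandins, a probable upper estimate of PGE2.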